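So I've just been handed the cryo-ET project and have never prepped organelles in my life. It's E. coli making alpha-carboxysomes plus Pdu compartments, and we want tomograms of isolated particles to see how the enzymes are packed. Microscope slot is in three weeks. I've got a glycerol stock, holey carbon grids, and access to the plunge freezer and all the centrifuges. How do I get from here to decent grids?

Split the culture before lysis and run both standard purifications unchanged. Despite similar particle sizes, either alone may miss the other population.

Aim for trial preps in week one, frozen and screened grids in week two, and a spare week. First get the strain's antibiotics and inducers from its maker, and order 10 nm gold fiducials.

- From a fresh colony, grow 1 L to OD600 0.5 and induce gently overnight at about 25 °C.

- For Pdu, wash half in 50 mM Tris at pH 8, 500 mM KCl, 12.5 mM magnesium chloride and 1.5% 1,2-propanediol. Lyse for 50 minutes at room temperature in this buffer mixed 2:3 with B-PER II, plus lysozyme, nuclease, protease inhibitors and 5 mM mercaptoethanol.

- For carboxysomes, wash the rest in standard low-salt TEMB buffer. Sonicate in TEMB with 10% CelLytic B and protease inhibitors (twelve 30-second bursts, 30-second rests).

- Working cold, clear both at 12,000 g for ten minutes. Pellet Pdu at 20,000 g for 20 minutes and carboxysomes at 47,000 g for about 30.

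- Wash the Pdu pellet in the buffer-detergent mixture. Resuspend gently in 0.2 mL of 50 mM Tris at pH 8, 50 mM KCl, 5 mM magnesium chloride and 1% propanediol. Clear with three one-minute spins at 12,000 g.

- Resuspend carboxysomes in TEMB and run a 10 to 50% sucrose gradient at 105,000 g for 30 minutes, expecting them near 40%. Dialyse out the sucrose, which ruins contrast.

- Check fractions and pellets by gel and negative stain. Assay Rubisco and diol dehydratase in both preps, since shell proteins can mix and selectivity is uncertain in E. coli.

- Concentrate each to 1 to 3 mg/mL. Apply 3 µL with fiducials to separate glow-discharged grids, blot for three to five seconds at high humidity, and plunge into ethane. Aim for roughly 200 nm ice to avoid flattening.

Make grids within a day or two, keeping the preps refrigerated. If the holes are empty, apply sample repeatedly or add a thin carbon film. Book plunge-freezer and ultracentrifuge training now.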